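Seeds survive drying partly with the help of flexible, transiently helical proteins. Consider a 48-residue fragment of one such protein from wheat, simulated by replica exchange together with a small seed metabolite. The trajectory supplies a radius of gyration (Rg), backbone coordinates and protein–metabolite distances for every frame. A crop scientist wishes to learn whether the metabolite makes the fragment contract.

Simulate the fragment alone, matching force field, box, temperature ladder and length, and report Rg(bound) − Rg(alone), with blocking errors combined in quadrature. Frames where the metabolite has merely drifted away are an unsafe substitute. Even when apparently converged, they can be about 1 Å too expanded, enough to explain an entire apparent contraction. This offset may differ between systems, so measure yours against the new run.

Next, map Rg jointly with helicity for the bound and metabolite-free ensembles. Compact helical states can become more common while average size stays unchanged.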